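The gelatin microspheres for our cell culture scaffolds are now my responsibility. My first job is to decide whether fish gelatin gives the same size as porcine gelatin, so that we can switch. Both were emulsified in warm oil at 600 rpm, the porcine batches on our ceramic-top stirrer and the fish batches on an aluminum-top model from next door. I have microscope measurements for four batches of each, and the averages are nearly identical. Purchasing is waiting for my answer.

I can't call these equivalent yet. Each gelatin had its own stirrer, and hardware alone can change diameter by roughly a third, so it could be cancelling a real difference. Equal dials and repeatable batches don't exclude that, and neither does my feeling that no motor could be so far off. The setting isn't a measurement of agitation.

There's little evidence to predict what these particular machines do. I'll make three fish batches on our ceramic-top unit, with our usual vessel, bar and temperature, and compare their means with the porcine batches before answering.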